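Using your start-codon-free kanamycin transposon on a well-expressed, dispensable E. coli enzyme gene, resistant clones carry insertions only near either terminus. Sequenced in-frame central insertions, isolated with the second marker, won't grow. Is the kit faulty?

Probably not. The resistant terminal insertions show that transposition and the kanamycin reporter both work. Being in frame doesn't guarantee resistance, and in E. coli, kanamycin survivors can cluster at the extreme ends of even a dispensable gene, at the lowest dose that stops the parent. Central insertions may interrupt a folded domain, so the fusion aggregates or is degraded, or they may destabilize the transcript. Neither cause is established, and the pattern varies between labs and systems, so check it in yours.

Streak a few central clones, a terminal clone and the parent on 0, 10, 15, 25 and 50 micrograms per mL kanamycin, at both 30 and 37 degrees. Growth above the parent's limit at lower doses or temperature indicates a weak but functional fusion. A western blot of soluble and pellet fractions with an anti-NPTII antibody, if that matches your reporter, will tell you more. Signal in the pellet means aggregation, while little signal suggests degradation or poor expression.

If nothing is rescued, recheck the reads for reporter orientation and an open frame through the transposon end, allowing for the 9 bp duplication with Tn5. Moving one complete fusion into a fresh plasmid and host will exclude a clone-specific defect.

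For your next library, recover for two to three hours and select at 30 degrees on the lowest dose that stops the parent, though the middle may stay sparse. Compare in-frame sites along the gene before and after kanamycin to see which positions survive. If you need insertions throughout the gene, select with the second marker and identify in-frame clones by sequencing, since many positions may never give resistance.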